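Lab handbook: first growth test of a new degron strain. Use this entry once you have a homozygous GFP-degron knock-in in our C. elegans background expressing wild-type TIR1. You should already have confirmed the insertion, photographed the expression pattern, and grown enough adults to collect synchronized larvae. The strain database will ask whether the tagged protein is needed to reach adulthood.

1. Prepare separate 4 mM IAA and 4 mM K-NAA plates, because one auxin can miss an arrest that the other reveals.
2. Include matched ethanol and plain plates, and run the TIR1-only parent throughout, to expose solvent effects and toxicity.
3. Stage at least 100 worms per condition daily until day four, so slow growers can catch up.
4. Verify GFP loss, but never use it to select an auxin, as it does not predict phenotype strength.
5. Enter a negative only if both auxins deplete the protein and leave development normal, since reproducible arrest on either counts.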